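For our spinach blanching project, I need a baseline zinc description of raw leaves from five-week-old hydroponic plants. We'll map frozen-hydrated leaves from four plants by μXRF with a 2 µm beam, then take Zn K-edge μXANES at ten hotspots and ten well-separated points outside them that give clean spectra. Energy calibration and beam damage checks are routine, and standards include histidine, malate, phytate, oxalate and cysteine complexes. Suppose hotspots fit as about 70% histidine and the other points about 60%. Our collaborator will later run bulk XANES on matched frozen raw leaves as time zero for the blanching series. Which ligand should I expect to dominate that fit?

Your two sets of points agree, which makes histidine tempting, but the forecast depends on whether they represent the zinc your collaborator will measure. One possible gap is change before the bulk run. Thawing would mix vacuolar acids with zinc from other compartments, but matched leaves kept deeply frozen should exchange ligands very slowly. Alteration during exposure is covered by your damage checks. Neither gives me much reason to expect disagreement.

The fitting is another consideration, since nitrogen and oxygen donors can be hard to separate by XANES, and a histidine standard can stand in for protein sites. That limits how literally you should take the name, although the same standards should impose similar ambiguity on both measurements.

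What does matter is your requirement for clean spectra. Ordinary spinach contains only around five to ten micrograms of zinc per gram of fresh tissue, and a 2 µm beam will struggle at that concentration. Usable points outside hotspots are therefore likely to be enriched too, perhaps minor veins or smaller deposits. Spacing them widely does not remove that selection. Bulk XANES weights every zinc atom about equally, so a large, faint background can outweigh everything you sampled. For illustration, places ten times richer than their surroundings, covering two percent of the leaf, hold only about a sixth of its zinc. Even your fall from 70% to 60% could reflect histidine becoming less important as the signal weakens.

Most of the remaining volume is mesophyll vacuole, which in spinach is acidic and rich in oxalate and malate. Acidity weakens histidine binding and favours those carboxylates, though zinc in chloroplast and cytosolic proteins could still contribute substantially.

I would expect organic acids to dominate the bulk fit, with oxalate as my best single guess. I am only modestly confident of the class, and less sure of oxalate over malate. Before describing the baseline as histidine, sum your background-corrected maps to see how much zinc lies in pixels dimmer than your faintest accepted point.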